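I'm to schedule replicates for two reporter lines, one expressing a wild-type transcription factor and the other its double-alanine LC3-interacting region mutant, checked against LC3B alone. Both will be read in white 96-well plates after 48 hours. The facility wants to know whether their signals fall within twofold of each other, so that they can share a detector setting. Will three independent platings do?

I notice a nominally dead construct with little verification. Leftover activity can make such a thing resemble the working version, as when a leaky hormone-synthesis gene promotes plant cell growth before anyone adds inducer. This mutant could likewise keep most of its other ATG8 partners and drive the reporter normally. To claim ATG8 independence, I'd need a core-and-flank deletion beside it, with both tested against all six paralogs.

But the error arises only if I interpret the mutant as having no binding. The facility is asking how bright these particular lines are. Any light due to remaining interactions is light that the detector must handle, so it belongs in the measurement.

I'll run three independent platings with both lines on each plate, then report the signal ratio and its confidence interval against the twofold limit.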